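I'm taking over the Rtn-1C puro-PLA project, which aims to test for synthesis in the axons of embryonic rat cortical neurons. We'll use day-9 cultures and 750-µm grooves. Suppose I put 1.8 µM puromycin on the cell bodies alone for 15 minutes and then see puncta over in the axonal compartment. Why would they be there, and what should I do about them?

I should expect them. Under these conditions a somatic pulse gives axonal Rtn-1C signal above the emetine background, though weaker than labelling axons directly. The reverse pulse leaves cell bodies virtually free of puncta.

As for why, the mechanism is unsettled. Peptides tagged in the cell body may reach the axon during the pulse. Alternatively, puromycin itself may spread and tag chains on axonal ribosomes. Both would give the same sort of spots, so I can't present mine as evidence of protein transport or of drug spread. What I can say is that 750 µm and 15 minutes don't keep labelling on the treated side.

Fortunately, axon-only labelling is sound either way. I'll apply the same dose to just the axons for 15 minutes, fix immediately, and image both compartments. Background will come from axons given 40 nM emetine for 90 minutes beforehand, and specificity from 24 hours of axonal Rtn-1C siRNA. The somatic pulse stays in as a sister chamber to measure crossover. I'll base the local synthesis claim on axon-only signal above background, with virtually clear cell bodies.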